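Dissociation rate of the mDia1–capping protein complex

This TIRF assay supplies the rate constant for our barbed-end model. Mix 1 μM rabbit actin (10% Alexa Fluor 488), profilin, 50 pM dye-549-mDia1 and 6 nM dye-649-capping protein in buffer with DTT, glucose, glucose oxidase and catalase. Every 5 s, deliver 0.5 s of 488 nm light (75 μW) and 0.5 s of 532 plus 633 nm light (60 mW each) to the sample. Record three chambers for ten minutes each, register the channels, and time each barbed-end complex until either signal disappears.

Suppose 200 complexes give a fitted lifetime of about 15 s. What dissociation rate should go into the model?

A complex is counted only while both dyes emit at the barbed end. Its record can end because capping protein leaves, mDia1 leaves, the end moves out of the evanescent field, or either dye bleaches. The fitted rate is the sum of these routes. Movement should remove both signals together and show in the actin channel, so it can be screened out. Bleaching removes one signal in a single step, just as dissociation does.

The size of that loss depends on the light. Each single dye receives a 60 mW beam, 800 times the power used for actin. Assuming a field 50–100 μm across, that is roughly 1–3 kW/cm², enough for around a million or more excitations per second. Such dyes typically survive roughly millions to tens of millions of cycles even with oxygen scavenging, so they should last only seconds under illumination. With the lasers on for a tenth of the time, a 15 s lifetime represents just 1.5 s of exposure. Bleaching could therefore account for most of the disappearances, leaving intact but invisible complexes behind.

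At the fitting stage, 15 s is only three frames, and brief events are missed. A fit can allow for that, but collecting 200 events cannot separate bleaching from dissociation.

The apparent rate of 1/15 s, or about 0.067 s⁻¹, should not go into the model. It is only an upper bound, and true dissociation is probably considerably slower. The measurement should be repeated with the 532 and 633 nm powers cut to roughly 0.5–1 mW, or the lowest that detects single molecules, with bleaching measured on each immobilised labelled protein in the same buffer. Plotting the disappearance rate against light dose per unit time, varied through power or frame interval, then gives the required dissociation rate as the intercept at zero exposure.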